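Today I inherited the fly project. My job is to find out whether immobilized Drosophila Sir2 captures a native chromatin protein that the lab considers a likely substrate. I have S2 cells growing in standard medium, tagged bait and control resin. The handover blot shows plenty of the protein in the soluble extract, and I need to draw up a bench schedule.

Plenty of protein does not mean plenty of acylated protein. The cells' sirtuins may have converted it to a poorly binding product, and inhibiting them at lysis would come too late. I will therefore split the culture and give half 10 mM nicotinamide for 24 hours, and half vehicle. Both extracts go onto bait and control resin without added NAD⁺, each judged against its own input. That exposure rests on limited mammalian evidence, so I will check prey acylation, abundance and viability in S2 cells and adjust it accordingly.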